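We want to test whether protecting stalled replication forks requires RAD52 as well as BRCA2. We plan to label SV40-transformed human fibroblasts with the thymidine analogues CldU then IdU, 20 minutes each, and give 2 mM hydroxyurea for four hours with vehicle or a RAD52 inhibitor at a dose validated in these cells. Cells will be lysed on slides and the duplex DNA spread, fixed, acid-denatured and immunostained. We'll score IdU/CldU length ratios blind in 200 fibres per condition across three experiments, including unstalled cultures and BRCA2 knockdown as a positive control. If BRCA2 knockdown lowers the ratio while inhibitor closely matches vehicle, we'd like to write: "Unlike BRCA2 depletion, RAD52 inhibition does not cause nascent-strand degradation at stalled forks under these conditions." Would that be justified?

The sentence requires that nascent-strand degradation, if present, would lower the IdU/CldU ratio. Unequal incorporation or staining of the analogues is covered by the vehicle and unstalled cultures, which also expose effects on fork speed. SV40 transformation alters checkpoints, and hydroxyurea can cause damage beyond stalling, but both are shared across the comparison and fall within "these conditions". The inhibitor dose is validated, and the wording properly refers to inhibition rather than absence of RAD52. BRCA2 knockdown would establish that tract shortening is detectable.

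It remains to consider what a tract represents. Each fork produces two daughter duplexes, one carrying the labelled leading strand and the other the labelled lagging strand. Lysis and spreading on a slide stretch the DNA without thorough protein digestion, so the sisters can remain alongside each other and appear as one fibre. Acid denaturation exposes the analogues only after fixation and does not move the sisters apart.

If both nascent strands are degraded, the IdU tract shortens. If only one is degraded, its intact sister can still supply a full-length signal, leaving a tract that may be dimmer but has the same length. Blind scoring and more fibres cannot recover that difference. Nor does the BRCA2 control exclude it, since loss of both strands would give the expected positive result even if the assay were blind to loss of one.

Whether RAD52 inhibition causes such one-sided loss here is unknown. However, RAD52 binds single-stranded DNA, which is distributed unequally between the fork arms, so the possibility is credible and would contradict the proposed sentence.

The experiment can proceed, but the conclusion should be narrowed to: "Unlike BRCA2 depletion, RAD52 inhibition did not detectably shorten nascent DNA tracts at stalled forks under these conditions, although degradation confined to one nascent strand is not excluded."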